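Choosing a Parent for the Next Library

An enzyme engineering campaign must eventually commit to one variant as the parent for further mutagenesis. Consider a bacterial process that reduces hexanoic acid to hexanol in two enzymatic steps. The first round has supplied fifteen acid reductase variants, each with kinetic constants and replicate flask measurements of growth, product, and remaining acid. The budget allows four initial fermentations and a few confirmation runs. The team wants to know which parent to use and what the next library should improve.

Both decisions depend on learning how much reductase activity the cells can use in a fermenter. Breeding from the fastest enzyme assumes that more is better, but this enzyme releases hexanal. When hexanal outruns its removal, it can damage the cell or return to acid by oxidation, wasting ATP and NADPH. Unconverted acid is thus compatible with either a shortage or an excess of activity. Flasks carry less flux and may not distinguish the two, so a library selected for speed could move in the wrong direction.

First, use the flasks only to eliminate failures. Retain every variant with normal growth and a titer roughly comparable to wild type, given the replicate scatter. Do not count remaining acid against it.

Second, place the survivors on an activity scale. Evaluate v = kcat × S/(Km + S) relative to wild type at several plausible substrate concentrations S. Compare kcat/Km too, since the concentration inside cells is poorly known.

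Third, and most importantly, ferment across that scale. Run wild type, the top flask producer, the slowest survivor, and a variant in the largest interval left uncovered. Even a tenfold loss of efficiency is no reason for exclusion if flask titer holds.

Fourth, record product, acid, and biomass over time, with hexanal if possible. If lower activity improves both growth and conversion, suspect overload and test it by reducing expression. This check matters because support for the approach is thin, and slower enzymes are not generally superior.

Finally, replicate the winner and test it in fed-batch before adopting it as the parent. Select for speed if extra expression raises fermenter titer without harming growth. If even a slow winner stalls during feeding, examine the downstream aldehyde reductase and its cofactor before building another library. An NADH-using replacement is worth testing, whereas simply adding more NADPH-dependent enzyme can lower production.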